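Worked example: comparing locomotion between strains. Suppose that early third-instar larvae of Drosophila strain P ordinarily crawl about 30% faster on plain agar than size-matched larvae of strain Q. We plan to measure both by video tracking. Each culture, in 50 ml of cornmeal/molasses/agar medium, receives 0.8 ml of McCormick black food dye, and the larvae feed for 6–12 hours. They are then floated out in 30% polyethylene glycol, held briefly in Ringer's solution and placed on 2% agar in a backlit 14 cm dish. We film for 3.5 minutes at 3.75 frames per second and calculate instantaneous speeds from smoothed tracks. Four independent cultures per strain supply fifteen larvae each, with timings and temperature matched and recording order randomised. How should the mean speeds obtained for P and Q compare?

The 30% difference describes ordinary larvae, whereas the measurement is made on larvae that have eaten dye and been floated out of their food. Both strains receive the same treatment, but its effects cancel in the speed ratio only if they are proportionally similar in each.

The dye could alter feeding or crawling, and one strain might eat more of it or be more sensitive. If both slowed by 10%, the ratio would remain 1.30. Erasing the difference would require P to slow by about 23% while Q was unaffected, and even reducing the advantage to 20% would require a selective slowing of about 8%. The exposure is roughly 1.6% by volume of an already dilute food colouring, for only part of a day, and the larvae are tested off the dyed food. Nothing given suggests a strain-specific response of that size. The same reasoning applies to flotation, since the cuticle limits brief exposure to polyethylene glycol and the Ringer's step rinses it away.

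Tracking error also need not cancel. Positional jitter adds apparent distance, proportionally more for the slower strain, which would compress the ratio. However, a larva crawling at roughly 0.5–1 mm per second covers several millimetres in a few seconds, and a dark gut against a backlight gives a well-defined centroid whose jitter is further reduced by smoothing. Matching body size also keeps the targets similar. Smoothing may trim the speed peaks within each stride, but should leave sustained forward progress nearly intact in both strains.

Strain P should therefore have a mean speed about 30% higher than strain Q, a ratio near 1.3, subject to variation among cultures. Absolute speeds may differ slightly from those of undyed, unhandled larvae, but the comparison is sound as planned.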